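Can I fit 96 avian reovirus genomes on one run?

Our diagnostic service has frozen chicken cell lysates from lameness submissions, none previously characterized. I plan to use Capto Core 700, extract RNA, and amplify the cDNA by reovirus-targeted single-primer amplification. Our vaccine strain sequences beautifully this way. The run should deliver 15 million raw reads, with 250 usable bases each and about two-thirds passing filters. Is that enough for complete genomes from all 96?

Probably not with that preparation. Add host rRNA depletion before reverse transcription, and treat it as essential.

Your field isolates would typically come out around 1–5% viral. The resin captures only molecules below roughly 700 kDa, so large host nucleic acids probably stay with the virus, and the amplification cannot select strongly enough against them. Culture-adapted vaccines can do much better, possibly because of higher titer. With depletion, field isolates usually get above 50%.

Here is what I would do.

1. Give each clarified lysate two rounds of resin and extract RNA from the unbound material.
2. Hybridize DNA probes covering chicken 18S, 28S and mitochondrial RNAs.
3. Digest the hybridized RNA with RNase H, destroy the probes with DNase I, and do a bead cleanup.
4. Make cDNA, run your single-primer amplification, and build libraries. Adding Benzonase offers little extra.
5. Sequence a few field isolates first and map them to host and virus. These yields come from limited work in one laboratory and vary widely.
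6. Calculate raw reads per isolate as 200 × 23,500 / (usable read length × fraction passing × viral fraction). The 200× mean should provide about 30× on every segment.

For your run, that is 28,200 divided by the viral fraction. Without depletion, assuming 2%, you need 1.4 million reads each and can fit only about ten isolates. With depletion, assume 10% for uncharacterized material, giving 280,000 each and room for about 53. I would load around 40 to allow for uneven pooling. If your pilot supports 50%, the requirement falls to 56,000 and all 96 fit comfortably.

Afterward, discard host reads and assemble de novo. Look for ten segments totaling about 23.5 kb and inspect each one's coverage, since high mean depth can hide missing segments. An oversized assembly with divergent, well-covered copies suggests mixed strains, which may need plaque purification or deeper sequencing.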